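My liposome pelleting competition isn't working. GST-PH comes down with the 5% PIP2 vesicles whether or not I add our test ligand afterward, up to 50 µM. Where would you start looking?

I'd start with the order of addition and the GST tag. GST dimerizes, so two PH domains grip each 5% PIP2 vesicle together, and a modest competitor will struggle to pull them off. These are the causes I'd consider, likeliest first.

1. Binding is too avid. Preincubate the ligand with its intended target, protein or vesicles, for 20 to 30 minutes. Drop to 1 to 2% PIP2 and titrate the vesicles until about half the protein pellets. Cleave off GST if you can.

2. There is too much PIP2 for the ligand. At 1 mM total lipid, you have about 25 µM on the outer leaflet, so 50 µM is barely an excess. Try 100 to 200 µM lipid and 0.5 µM protein, using sucrose-loaded vesicles for reliable recovery.

3. The protein pellets independently of PIP2. Run it without vesicles and with PC-only vesicles, each with and without ligand. If it comes down, preclear at 100,000 g for 20 minutes and keep salt near 150 mM.

4. The ligand is weak or insoluble. Check for precipitation in assay buffer, then titrate toward 500 µM if solubility allows, matching solvent and pH.

The quickest way to separate these is one run with those pelleting controls, comparing ligand added first and last alongside a known competitor. For PLCδ1 PH, use 10 to 100 µM Ins(1,4,5)P3, which occupies the pocket, or about 1 mM neomycin, which masks the lipid. Quantify both supernatant and pellet, since a small release is much easier to see in the supernatant.

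If the known competitor fails too, the assay still needs adjusting. If it works and your ligand fails under the gentler conditions, test direct binding by ITC, since the ligand may bind without competing or may not bind at all.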